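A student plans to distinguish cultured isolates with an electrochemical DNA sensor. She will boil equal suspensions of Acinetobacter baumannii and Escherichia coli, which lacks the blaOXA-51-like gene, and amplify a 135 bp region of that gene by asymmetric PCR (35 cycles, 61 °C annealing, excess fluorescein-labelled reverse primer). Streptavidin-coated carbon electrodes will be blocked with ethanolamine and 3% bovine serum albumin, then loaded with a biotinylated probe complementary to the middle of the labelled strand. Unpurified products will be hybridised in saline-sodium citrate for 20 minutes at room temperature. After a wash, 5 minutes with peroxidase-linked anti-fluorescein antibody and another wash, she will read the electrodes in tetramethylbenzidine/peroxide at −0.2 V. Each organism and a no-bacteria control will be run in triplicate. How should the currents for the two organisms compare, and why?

I start by asking what this kind of capture assay was built around: clean, short, single-stranded DNA carrying a label. It relies on the target being accessible and on the label staying behind only when it has hybridised. Does a crude PCR product have those properties? Boiling releases ample template from both Gram-negative organisms, and the excess reverse primer produces labelled single strands. At 135 bases, these are short enough to hybridise usefully in 20 minutes.

What gives me pause is that the mixture also contains leftover fluorescein primer and perhaps misprimed products, while room-temperature hybridisation is permissive. To erase the difference, though, these would have to remain on the electrode in amounts approaching those of the true target. The probe recognises the middle of the amplicon, so neither free primer nor primer dimers should pair with it. An E. coli product would have to arise despite annealing at 61 °C and then happen to contain a substantial probe match. Direct sticking is limited by the blocking and washes, and the no-bacteria control will measure it. I would expect only a small background.

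So I expect A. baumannii to give a clearly larger cathodic current, with E. coli close to the no-bacteria control. Only A. baumannii yields the labelled strand that the probe captures, which retains the peroxidase-linked antibody. The enzyme oxidises tetramethylbenzidine using peroxide, and the electrode reduces that product at −0.2 V, generating the signal.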